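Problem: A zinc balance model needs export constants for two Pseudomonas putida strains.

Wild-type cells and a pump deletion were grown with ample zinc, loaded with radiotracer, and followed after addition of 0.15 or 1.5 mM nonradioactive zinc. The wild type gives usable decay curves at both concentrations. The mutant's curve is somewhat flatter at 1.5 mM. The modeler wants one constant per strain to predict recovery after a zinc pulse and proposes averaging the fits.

Likely cause: The stronger chase may be overloading the mutant. When entry outruns export, accumulated zinc can inhibit cells and dilute the tracer competing for pumps. A tenfold stronger chase can then lower measured efflux by a third or more. Averaging would build that distortion into the model.

Remedy:

1. Measure the half-inhibitory concentration for growth (IC50) of both strains in the assay medium. Do not borrow the wild-type value, since exporter deletions can lower it over a hundredfold.

2. Repeat with several doses, starting around a tenth of each IC50 and staying far above the tracer concentration. Include an unchased control.

3. Measure total zinc per cell by ICP-MS before and after every chase. This is the essential check, because radioactivity misses the incoming unlabeled metal. Parallel cells loaded with an enriched stable isotope give both total zinc and retained label.

4. Estimate the fraction of tracer uptake that continues as (Km + L)/(Km + L + U), where Km is the uptake constant, L the tracer concentration and U the chase concentration. If it is substantial, your rate is net efflux. Run a parallel 100 µM EDTA chase to suppress uptake without adding zinc, though starved cells may show no gain.

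5. Fit C(t) = C0 × exp(−kt) and calculate the initial rate as k × C0. Compare k and the fraction retained too, because a fitted C0 above the measured load inflates the rate.

6. Reject doses at which label loss slows while total zinc soars. Give the modeler constants from lower doses, with their zinc contents. Do not model the slowdown as reduced total export, since tracer flux is total flux multiplied by the labeled fraction of the exportable pool.

Limits: Support comes from zinc in one species and does not separate inhibition, dilution and surface binding. A strain with ample export capacity may not slow at all.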